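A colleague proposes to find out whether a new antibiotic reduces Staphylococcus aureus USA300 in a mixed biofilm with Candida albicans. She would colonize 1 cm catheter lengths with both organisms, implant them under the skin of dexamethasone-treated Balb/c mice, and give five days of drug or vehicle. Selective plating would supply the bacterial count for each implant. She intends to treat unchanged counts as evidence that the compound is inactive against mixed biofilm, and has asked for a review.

Unchanged counts would not support that conclusion, because intact tubes may make an active drug look ineffective. Against S. aureus alone, vancomycin can fail in intact pieces yet lower counts on pieces split lengthwise. It is not established that splitting makes the difference, so she should compare the forms directly.

She also needs a bacteria-only reference infection. Even on split pieces in these mice, vancomycin reduces USA300 growing alone but has no effect when C. albicans is present. I recommend this pilot, starting with S. aureus alone.

1. Cut the pieces from one batch. Split half lengthwise before inoculation, opening every channel.
2. Coat overnight in fetal bovine serum, incubate with 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate spares to confirm even adhesion.
3. Put both forms into separate pockets of each mouse, with split pieces lumen down against the tissue.
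4. When untreated counts plateau, around day 3, assign separate groups of several mice to vehicle, the new antibiotic or vancomycin. Give vancomycin intraperitoneally at 55 mg/kg twice daily for five days.
5. At removal, record plugging and orientation, then recover and count the bacteria.
6. For each form, average log10 CFU within each mouse. Subtract each treated group mean from the vehicle group mean.
7. Repeat the pilot, as results vary between runs even on split pieces.

She should read each drug's results separately. If her compound affects neither form, she should check dose, susceptibility and biofilm tolerance before moving on. If both forms respond similarly, she should keep intact pieces. If split pieces respond clearly better, she should use them and report activity against tissue-exposed biofilm, noting that any lower vehicle counts on them could reflect an easier infection that flatters the drug. She should then run the mixed infection on the chosen form, with the single-species infection alongside it.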